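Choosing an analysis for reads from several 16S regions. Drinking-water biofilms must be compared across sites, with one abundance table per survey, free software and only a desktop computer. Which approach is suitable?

I'd use Sidle, the free QIIME 2 implementation of SMURF, which combines regions into one abundance table.

1. Split reads by primer with Cutadapt, denoise each region with DADA2 and trim to a fixed length.

2. Prepare matching regional references from a Sidle-compatible SILVA release. This is the memory-hungry step, so remove eukaryotes and redundant sequences, and reuse the files.

3. Reconstruct each survey with identical settings, checking a mock community and blanks, since low-biomass biofilms show contamination readily.

4. Compare sites using Bray-Curtis distances at equal depth.

Try a few samples first, in a QIIME 2 version that Sidle supports. If memory runs out or genus-level results suffice, use DADA2 on the best-covered region shared by all sites. Avoid summing regional tables, which overcounts taxa amplified by more primer pairs.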